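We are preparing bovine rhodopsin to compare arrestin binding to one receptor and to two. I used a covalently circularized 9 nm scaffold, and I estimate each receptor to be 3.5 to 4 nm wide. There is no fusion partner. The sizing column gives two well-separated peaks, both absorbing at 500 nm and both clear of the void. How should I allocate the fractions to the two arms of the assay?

Two such peaks can arise when identical belts capture different numbers of receptors and lipid fills whatever space remains. Since the ring cannot grow, a second rhodopsin excludes lipid. Paired receptors may thus emerge after single ones, even coinciding with single-receptor discs built from a shorter scaffold, so ranking by apparent size could swap your arms.

Tentatively allocate the later fractions to the paired arm. This extrapolates from limited barrel-channel evidence, so examine each peak by cryo-EM and run calibrated gels, doubling the rhodopsin-to-scaffold molar ratio to obtain copies per disc.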